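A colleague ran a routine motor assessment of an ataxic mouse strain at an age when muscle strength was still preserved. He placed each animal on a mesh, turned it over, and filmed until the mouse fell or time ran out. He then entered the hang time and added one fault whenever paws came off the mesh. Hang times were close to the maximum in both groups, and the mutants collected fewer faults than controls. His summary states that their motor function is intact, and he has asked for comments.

These records arise from what a mouse does while it has strength to spare. A healthy animal travels under the mesh and sometimes hangs by its front paws alone. An ataxic animal tends to keep its hindpaws anchored and stop briefly, probably because it cannot afford to give up support. Both can last until the cutoff, so the fault total ends up penalising the better climber. The summary is therefore unsupported, and the videos need rescoring under coded names.

1. Remove hindlimb releases from the fault total. This is the change that matters most. Count one whenever the hindpaws leave while the forepaws hold, and provisionally take a higher count as better function.
2. Keep a separate tally of obvious missed grasps and grip loss that ends immediately in a fall.
3. Count the occasions when the hanging mouse stops moving, and total their duration, taking higher values as worse. Try a minimum of about 1 s and settle it on coded pilot clips. Typical pauses are short enough that a 3 s minimum could erase many.
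4. List forelimb releases on their own, with no assumed direction.
5. Report latency and the number reaching the cutoff. Raw counts will do while hang times are similar. Otherwise, divide counts and immobile time by hanging time.
6. Calculate Spearman correlations between each measure and an independent coordination test, such as beam walking. Do so within each genotype, since pooling can create an association from the group difference alone. If releases go with poor crossings or early falls, reconsider them as failures.

That last check matters because the evidence for this reading is narrow, and releases have not been shown to be voluntary. The revised summary should also acknowledge that fatigue or reduced exploration could produce the same pattern.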